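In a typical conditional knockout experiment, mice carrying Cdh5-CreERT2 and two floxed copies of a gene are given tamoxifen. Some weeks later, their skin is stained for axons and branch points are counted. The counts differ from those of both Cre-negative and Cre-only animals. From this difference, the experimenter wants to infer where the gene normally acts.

Deletion follows promoter activity. Cdh5 encodes VE-cadherin, which skin endothelium expresses strongly and perineurium weakly but sufficiently for recombination. Receptor loss in perineurium can itself alter branching, though evidence across genes is lacking. The observed difference could therefore arise in either population, or both. Controls retain the gene in both, so they cannot apportion it.

It follows that the result implicates only Cdh5-expressing cells. To narrow this, delete separately: use a verified perineurium-sparing driver for endothelium, and Krt19-CreERT for perineurium. Because the latter recombines sparsely, score labeled nerves and treat negatives as inconclusive.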